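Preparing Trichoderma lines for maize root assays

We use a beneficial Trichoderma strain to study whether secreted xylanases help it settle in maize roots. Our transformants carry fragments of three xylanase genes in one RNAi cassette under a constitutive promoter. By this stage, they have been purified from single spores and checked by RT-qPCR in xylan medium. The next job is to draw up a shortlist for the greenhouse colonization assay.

Base the shortlist on each xylanase's expression in colonized maize.

1. Inoculate seedlings with all candidates, wild type and empty vector under greenhouse assay conditions, using three or more biological replicates. Targets silenced in medium can recover or overshoot in plants.
2. Collect roots at entry and after establishment, so late induction is covered.
3. Calculate 2^(−ΔΔCq) per gene, using fungal references and wild type from the same root harvest, because the baseline also changes.
4. Retain lines with all three suppressed, since means conceal overexpression.

This behavior is documented in only a few pathogens; these steps test it in our strain.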